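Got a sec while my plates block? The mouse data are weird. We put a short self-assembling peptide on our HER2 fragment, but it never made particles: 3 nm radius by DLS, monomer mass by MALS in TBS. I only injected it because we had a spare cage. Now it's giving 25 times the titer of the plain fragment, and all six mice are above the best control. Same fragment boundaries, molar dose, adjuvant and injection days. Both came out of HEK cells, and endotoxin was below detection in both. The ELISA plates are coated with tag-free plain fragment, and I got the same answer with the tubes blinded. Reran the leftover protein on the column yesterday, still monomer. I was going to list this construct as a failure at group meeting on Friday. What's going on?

The gain is probably real. A self-assembling peptide can make an antigen much more immunogenic even when DLS and MALS show monomer. It may form weak, reversible oligomers that are scarce in TBS and dilute apart on SEC, but are favored in crowded tissue or on alum or an oil droplet. That mechanism is unproven, but I'd check it first.

The other serious possibility is that you added a helper T-cell epitope, either within the peptide or across the junction. HER2 is similar enough to mouse ErbB2 that a fragment can be short of T-cell help, and one good class II epitope can make this much difference in inbred mice without any particles. The peptide might also improve binding to adjuvant or antigen-presenting cells.

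To look for avidity, immobilize an anti-HER2 antibody on an SPR chip, inject each protein at 200 nM for two minutes, and follow dissociation for fifteen. Repeat about six times, since any slowing may be slight, and its absence won't exclude assembly in tissue. Also try DLS at 37 °C at and above the injection concentration. If you used alum, spin down both formulations and run the supernatants on a gel to compare adsorption.

Today, run the fusion sequence through IEDB class II prediction for your strain, treating the result as a hint. If you still have the mice, keep them for their spleens. About a week after a boost, run an IFN-gamma and IL-4 ELISpot on both groups with overlapping 15-mers spanning the tag and junction, plus plain fragment. A CD4-dependent response to those peptides only in the fusion group would strongly support added help.

For the next mice, compare plain fragment, your fusion, fragment fused to the helper epitope PADRE, and a mutant that disrupts the assembly face while sparing the predicted epitope. PADRE works best in C57BL/6, so use a known strain-matched epitope in BALB/c. If the mutant and helper fusion both stay high, help is the likely explanation. If the mutant drops despite an intact T-cell response, pursue assembly or retention. For retention, inject comparably dye-labeled fusion and plain fragment into opposite footpads and image the popliteal nodes for at least 72 hours, since a fusion can arrive later but stay longer. Check a second MHC haplotype eventually, since a lucky epitope may not transfer.

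On Friday, present it as a 25-fold gain from a construct that is monomeric in solution, with mechanism open and a repeat across several cages planned. If you can, stain SK-BR-3 cells with the sera first to show that they recognize native HER2.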